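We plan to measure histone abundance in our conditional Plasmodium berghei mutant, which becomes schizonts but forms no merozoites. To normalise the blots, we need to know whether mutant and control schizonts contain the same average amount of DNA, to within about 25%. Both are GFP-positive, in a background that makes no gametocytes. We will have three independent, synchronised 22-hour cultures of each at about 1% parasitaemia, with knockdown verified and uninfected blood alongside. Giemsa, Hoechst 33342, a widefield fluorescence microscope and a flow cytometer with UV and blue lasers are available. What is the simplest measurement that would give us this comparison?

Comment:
We need average DNA per schizont, and counting nuclei on Giemsa smears would only stand in for that. A mutant that makes no merozoites might replicate its genome without separating its nuclei, so counts could differ while DNA content stays the same. Total Hoechst fluorescence avoids that problem. We could integrate it under the microscope, but focus and overlapping nuclei make this laborious, whereas at 1% parasitaemia half a million cytometer events give us about five thousand infected cells.

Our cultures are mouse blood, though, so parasites are not the only source of DNA. Leukocytes and red cells with nuclear remnants will also stain, and could matter at such low parasitaemia. GFP excludes them, with uninfected blood setting the boundary, and Hoechst responds little to reticulocyte RNA. Gametocytes would ordinarily contaminate the green population, but this background makes none. The dye's preference for AT-rich DNA is shared by both lines, and any difference in chromatin packing is unlikely to approach our 25% tolerance with ample stain.

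Could the controls burst and leave us comparing their stragglers with fully grown mutants? That would be a serious concern in P. falciparum, but mature P. berghei schizonts generally remain inside their red cells in ordinary culture, so both lines should accumulate at their endpoint by 22 hours. The few merozoites freed by handling fall outside a red-cell scatter gate. Multiply infected cells could raise the signal per event, but should be a small and similar minority at matched low parasitaemia.

We will stain equal cell numbers from each culture identically with Hoechst 33342 and run them at the same settings, using the UV laser for DNA and the blue laser for GFP. We will compare mean linear Hoechst area among single, intact, GFP-positive red cells, treating the three cultures per line as our replicates. We are quite sure that this mutant-to-control ratio will be good enough to normalise the blots, without any additional imaging.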